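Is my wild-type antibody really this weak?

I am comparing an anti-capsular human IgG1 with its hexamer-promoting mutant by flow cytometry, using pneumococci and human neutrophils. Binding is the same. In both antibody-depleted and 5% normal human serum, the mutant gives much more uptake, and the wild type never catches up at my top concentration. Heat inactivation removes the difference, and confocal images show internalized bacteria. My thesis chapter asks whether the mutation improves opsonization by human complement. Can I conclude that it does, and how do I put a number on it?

Yes, your data support that conclusion.

A weak wild-type curve deserves suspicion when someone uses human serum to plan a mouse protection experiment. The same IgG1 can be more active with mouse complement and can protect the animals, making the mutant's lead smaller than expected. Those screens need 2.5% serum from the intended mouse strain and a matching heat-inactivated control.

Your question is about human complement, which is exactly what you tested. The wild type's weakness in that serum is part of your answer, and you have no need for a mouse arm. Equal binding rules out better capsule recognition, the heated controls support complement dependence, and normal serum shows that the effect persists among natural antibodies.

For the number, work within each serum. Pick a mean fluorescence on the rising part of the mutant's curve that the wild type fails to reach. Divide your highest wild-type concentration by the mutant concentration giving that fluorescence. Report the advantage as greater than that ratio, show the raw curves, and state that it applies to human serum.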